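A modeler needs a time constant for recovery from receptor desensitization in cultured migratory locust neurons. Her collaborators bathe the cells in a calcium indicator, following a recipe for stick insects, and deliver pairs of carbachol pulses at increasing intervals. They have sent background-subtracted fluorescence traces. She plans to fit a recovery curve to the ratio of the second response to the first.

Write fluorescence as F = D·g(c) + S, where D is cytosolic dye, g(c) is its calcium-dependent brightness, and S is fluorescence from trapped dye. A brief response gives ΔF ≈ D·Δg, so her ratio equals (D₂/D₁)(Δg₂/Δg₁).

Cultured locust neurons rapidly sequester and expel several common AM-ester indicators. Falling D then mimics incomplete recovery, and near zero it leaves nothing to correct.

D must therefore stay large and steady. Start with Cal-520 AM, loading 8 µM for 90 minutes at 30 °C. No loss rate is established, so before fitting, require strong, comparable responses to the ionophore calcimycin (5 µM) in separate early and late dishes.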